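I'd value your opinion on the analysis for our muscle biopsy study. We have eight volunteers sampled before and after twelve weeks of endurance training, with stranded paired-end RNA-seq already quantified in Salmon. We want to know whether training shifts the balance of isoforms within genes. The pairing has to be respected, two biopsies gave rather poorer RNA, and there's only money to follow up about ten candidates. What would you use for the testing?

I'd use limma's diffSplice (3.64 or later) at 5% FDR, fitting voomLmFit with ~ subject + time for pairing and sample weights for the poorer biopsies. Import with catchSalmon and divide counts by their overdispersion to account for assignment uncertainty, rerunning Salmon with --numGibbsSamples 100 if you lack resamples. Keep transcripts with at least 10 counts and 10% of their gene in eight samples. Division may not help every cohort, so check that plotBCV tightens.

DEXSeq on the same counts, followed by stageR, is a good alternative. Test ~ sample + exon + subject:exon + time:exon against the same model without time:exon. Transcript-level calls can be liberal with either, especially DEXSeq.

Keep the poorer biopsies unless they're clear outliers on PCA or 3' coverage, but rerun without those volunteers, since degradation can mimic isoform shifts.

Choose your ten from hits that keep their effect in that rerun, shift by about ten percentage points or more, agree in at least seven volunteers, and have a distinguishing junction you can assay by PCR.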